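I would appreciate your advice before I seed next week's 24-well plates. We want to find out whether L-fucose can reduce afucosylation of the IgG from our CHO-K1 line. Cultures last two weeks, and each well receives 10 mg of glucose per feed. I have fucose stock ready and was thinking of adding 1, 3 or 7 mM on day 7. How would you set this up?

The usual design spikes fucose over unchanged glucose, but that can hide a useful response. Make it part of each 10 mg feed instead. From day 7, give 0, 0.8, 1.7, 3.3 or 6.7 mg fucose every time, with glucose supplying the remainder. Back off if glucose runs out, and favor the lowest effective level, because high ones can cost titer. Retest any negative spike this way.

Not every lab sees an advantage, and it might come from dose or timing. Check by giving parallel wells identical fucose additions plus the whole 10 mg of glucose.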